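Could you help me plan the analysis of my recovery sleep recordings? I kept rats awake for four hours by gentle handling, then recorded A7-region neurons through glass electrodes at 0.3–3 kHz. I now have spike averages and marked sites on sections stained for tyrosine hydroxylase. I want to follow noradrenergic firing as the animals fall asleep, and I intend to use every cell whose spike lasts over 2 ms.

Replace the 2 ms rule with a measure of shape. Uniformly slow ordinary spikes can pass it, while the cells you want are better recognized by a trough that lags relative to their first phase, even without a notch.

With each main peak upright, time the return through zero (D2) and the trough (D3), both from onset. Keep cells with D3/D2 over approximately 1.7 as candidates, then check that they lay among stained neurons. Evidence for that exact boundary is thin, so confirm a gap in your ratios before viewing the sleep data.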